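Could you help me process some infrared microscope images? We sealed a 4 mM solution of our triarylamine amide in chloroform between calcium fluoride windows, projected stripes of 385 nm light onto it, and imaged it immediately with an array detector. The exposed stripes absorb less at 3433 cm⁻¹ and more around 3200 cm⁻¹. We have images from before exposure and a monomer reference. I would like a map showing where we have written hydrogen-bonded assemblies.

First, map 1 − A/A₀, where A is each pixel's free N–H area and A₀ is the monomer value at equal concentration and thickness. Label it "upper bound on bonding". Light creates radical cations, each apparently altering several neutral molecules through mixed-valence association, so slight oxidation could produce your stripes. Subtracting the radical fraction won't fix that.

Next, map 1566 cm⁻¹. If it follows 3200 cm⁻¹, both probably mark oxidised species, though you should check these tentative assignments by EPR. Claim assembly only if 3290 and 1655 cm⁻¹ outgrow a matched dark cell and structural measurements agree.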